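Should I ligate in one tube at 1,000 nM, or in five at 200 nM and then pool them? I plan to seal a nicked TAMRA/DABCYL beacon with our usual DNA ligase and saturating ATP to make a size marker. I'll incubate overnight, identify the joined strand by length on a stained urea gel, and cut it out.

Best answer: Your first option puts a reporter at high concentration, where interactions between molecules can reduce the response. That matters when brightening is used to measure ligation speed. Above about 300 nM, one such beacon's fluorescence lags, possibly through quenching between molecules, and mimics substrate inhibition. Kinetic series therefore belong below that ceiling, with downturns checked independently.

For the lag to mislead you, however, you would have to infer something from the fluorescence rise. You are collecting a strand by its length after denaturation. The tube may well brighten late, but that cannot change where the product runs. Use the single tube at 1,000 nM and purify the band as planned.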